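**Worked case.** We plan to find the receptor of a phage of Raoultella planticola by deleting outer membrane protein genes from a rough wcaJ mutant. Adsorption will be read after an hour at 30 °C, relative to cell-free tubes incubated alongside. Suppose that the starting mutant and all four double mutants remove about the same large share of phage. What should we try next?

Phage decay is the usual worry, but the cell-free tubes already correct for it.

More troubling is that every strain rests on one change assumed to abolish binding. A weakened interaction can still do a great deal when given enough opportunity. A protein tail mutated to prevent binding, for instance, can still block the protein it is fused to, probably because tethering keeps it so close.

Here, an hour among abundant cells could let phage find remnants of capsule. All five strains might share these, and further protein deletions would chase a receptor that need not exist.

Rough Klebsiella mutants, including ΔwcaJ, can retain large polysaccharide and take up most phage, although equally rough ones barely bind. Reports are mixed, and in Raoultella this is only a suspicion. Test it by adding a different capsule mutant and measuring adsorption at 10 and 60 minutes, at matched cell densities. Compare polysaccharide from about 10⁹ CFU per strain on an alcian blue gel. If binding tracks large polymer, test its identity with a capsule-specific depolymerase. Resume the protein search if binding persists without detectable polymer.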